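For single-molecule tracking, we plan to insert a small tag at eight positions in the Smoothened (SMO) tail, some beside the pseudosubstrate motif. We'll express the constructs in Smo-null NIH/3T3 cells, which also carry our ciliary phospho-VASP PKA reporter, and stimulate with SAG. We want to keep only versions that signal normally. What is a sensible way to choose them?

Best answer: "Signals normally" covers several activities, and you are altering a protein that might keep some and lose others. A convenient check vouches only for what it measures. If you chose by the built-in reporter, you could approve a tag that blocks transcription and spend months tracking a defective receptor.

Changes in this region can separate the two. W622A/R632A/R633A can suppress the reporter yet fail to induce Gli1, for no established reason, whereas the substrate-like A635S weakens suppression and also fails to induce Gli1. Labs' results are mixed and your insertions may behave differently, so check each one both ways. After 24 hours of 100 nM SAG, measure Gli1 mRNA, and stain sister wells following a 15-minute forskolin pulse. Include null, wild-type and A635S controls, and keep constructs that match wild type in both assays at comparable ciliary levels.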